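A toxicologist would naturally assume that dying kidney cells on a chip release the injury marker KIM-1. Yet some compounds kill without raising it, possibly because they hinder its shedding from the cell surface.

Fly geneticists meet something similar when a fluorescent reporter of DNA recombination stays dark despite receiving everything needed to activate it. The cell may be silencing the reporter, hiding any recombination. In both cases, the event becomes visible only if a second process cooperates.

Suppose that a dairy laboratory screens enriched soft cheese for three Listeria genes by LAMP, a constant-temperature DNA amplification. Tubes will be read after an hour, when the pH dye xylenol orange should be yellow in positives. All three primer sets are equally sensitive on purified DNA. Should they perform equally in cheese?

Here too the signal has a second requirement, so real events can pass unseen. Amplification corresponds to cell death or recombination, and acidification to shedding or reporter expression. The obstacle here is simply a chemical threshold: the pH must fall below about 6.7. A gene that amplifies weakly in cheese could therefore look rarer than it is.

LAMP can make product without changing colour, and purified DNA won't reveal which primer set, if any, suffers in cheese. Spike Listeria-free portions with 1 to 10,000 colony-forming units in replicated tenfold steps, enrich, and compare colour, gel and qPCR for each gene. Confirm colour-negatives by qPCR for any target that lags or remains untested.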